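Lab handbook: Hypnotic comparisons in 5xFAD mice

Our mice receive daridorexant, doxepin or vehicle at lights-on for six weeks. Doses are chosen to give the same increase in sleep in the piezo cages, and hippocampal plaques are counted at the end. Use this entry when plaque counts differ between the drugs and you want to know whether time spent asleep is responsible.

Confirm the dose match by EEG/EMG before ruling out sleep duration. Piezo scoring can count a still, sedated mouse as asleep, especially under doxepin, and subtracting vehicle cannot remove a drug-specific error.

1. Record both signals in a subset under all three treatments at our usual doses and time, because the error depends on those conditions. Balance crossover order and allow washout to limit carryover.
2. Tabulate wake, NREM and REM hourly and by lighting phase, because daily totals hide brief effects.
3. Find each treatment's bias in each phase as piezo minus EEG sleep. Subtract (drug bias − vehicle bias) from the piezo gain to recover the true gain. Use our own values, since published evidence is sparse.
4. Compare the drugs on EEG total and NREM sleep. This is the deciding step. Unless the confidence intervals exclude gaps that are large relative to the gain, retitrate by EEG.
5. Call duration alone insufficient only after confirmation. Otherwise, extra sleep, altered architecture and sleep-independent effects all remain possible.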